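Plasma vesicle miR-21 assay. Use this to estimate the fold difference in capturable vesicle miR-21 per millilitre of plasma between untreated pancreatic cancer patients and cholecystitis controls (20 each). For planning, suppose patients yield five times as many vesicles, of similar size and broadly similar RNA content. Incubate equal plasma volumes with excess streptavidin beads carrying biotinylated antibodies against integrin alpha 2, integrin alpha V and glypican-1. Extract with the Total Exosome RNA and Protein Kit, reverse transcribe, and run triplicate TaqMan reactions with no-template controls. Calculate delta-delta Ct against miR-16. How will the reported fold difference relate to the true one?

I want an amount per millilitre, so I need to see whether the fivefold difference in vesicle number survives each step. Could the beads saturate? Roughly ten million beads might hold a billion or more vesicles. Plasma contains perhaps a billion to ten billion per millilitre, with only a minority carrying these markers. With beads in excess, capture should stay about proportional to input. Patients should then deliver five times as much miR-21, bringing its Ct forward by about 2.3 cycles.

But miR-16 travels in those same vesicles. With similar RNA content, it also rises fivefold and comes up 2.3 cycles earlier. Subtracting one shift from the other leaves a delta-delta Ct of zero. I might worry about miR-16 varying between people or with disease, but even a perfectly constant amount per vesicle erases the difference I want.

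Could background miR-16 rescue the comparison? Much of it circulates bound to protein, and haemolysis adds more, so some may stick to the beads. If equal background in both groups matched the controls' vesicle miR-16, the reference would rise threefold and the reported difference would be about 1.7. To report even fourfold, background would need to be about fifteen times the controls' vesicle signal. I wouldn't expect that reliably from washed beads, and no-template controls would reveal none of this.

I therefore expect a reported difference near onefold when the true difference is about fivefold, because the calculation measures miR-21 relative to other vesicle cargo. I would keep plasma and elution volumes equal, add a fixed amount of cel-miR-39 to each lysate, and normalize to that, without equalizing RNA input. A synthetic miR-21 standard curve would give copies per millilitre, and isotype-control beads would show nonspecific carryover.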